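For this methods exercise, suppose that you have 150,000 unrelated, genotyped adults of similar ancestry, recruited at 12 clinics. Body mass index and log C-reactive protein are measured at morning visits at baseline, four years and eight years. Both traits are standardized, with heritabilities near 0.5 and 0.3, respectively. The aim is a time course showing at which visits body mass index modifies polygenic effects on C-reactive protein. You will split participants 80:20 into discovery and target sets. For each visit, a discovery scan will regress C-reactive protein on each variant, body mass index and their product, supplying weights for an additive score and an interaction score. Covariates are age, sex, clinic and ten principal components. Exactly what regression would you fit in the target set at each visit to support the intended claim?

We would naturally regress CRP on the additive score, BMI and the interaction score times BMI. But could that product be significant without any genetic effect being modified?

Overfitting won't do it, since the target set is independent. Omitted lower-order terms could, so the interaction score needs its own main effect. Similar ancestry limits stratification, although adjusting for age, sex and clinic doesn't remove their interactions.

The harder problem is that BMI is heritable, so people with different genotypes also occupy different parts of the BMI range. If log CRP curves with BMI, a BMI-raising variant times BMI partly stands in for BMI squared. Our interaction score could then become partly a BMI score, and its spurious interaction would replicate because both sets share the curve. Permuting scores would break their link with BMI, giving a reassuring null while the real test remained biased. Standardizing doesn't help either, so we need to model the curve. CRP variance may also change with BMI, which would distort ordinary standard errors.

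Could the modification also run the other way? Both traits are measured together, so nothing fixes their order. If BMI contains a term g×CRP, with g a genetic value, discovery will give g's variants interaction weights. Our score times BMI then contains roughly g²×CRP, which predicts CRP by construction. That bias would replicate, robust errors can't remove it, and we can't rely on a spline to absorb it.

We need a stand-in for BMI that can't contain measured CRP, and genotype provides one. We would train an additive BMI score, S, in discovery. With A the additive CRP score, I the interaction score and C the covariates, we would fit at each visit:

CRP ~ spline(BMI) + A + I + S + I×S + C.

We would test I×S with robust errors, then swap the traits and repeat the scans and regression. Three visits in two directions give a threshold of 0.05/6, about 0.008.

We can be fairly confident that this removes the circularity, but S captures only part of BMI. We would therefore simulate one-way interactions on our genotypes to check calibration and power before interpreting any nonsignificant visit or direction.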